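Fifteen minutes of hot trypsin digestion can leave proteins in long, partly cut pieces. Identification software that permits only two skipped cuts never considers many of them, and its report gives no hint of what is missing.

Software for modelling chromosomes has a similar blind spot when told to ignore rare contacts between them. Collectively those contacts anchor the layout, so the model comes out distorted. Both settings sacrifice a whole category of real signal for tidiness.

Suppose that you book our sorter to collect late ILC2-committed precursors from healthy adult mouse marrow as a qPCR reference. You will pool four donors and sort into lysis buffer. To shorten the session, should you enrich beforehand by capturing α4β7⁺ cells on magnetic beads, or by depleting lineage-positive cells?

Capture makes one trait compulsory before anything is inspected, so targets with little of it disappear unrecorded. The beads would be your software limit, and precursors in the flow-through your unscored peptides or ignored contacts. Expect a scant, skewed reference, although the loss on beads would need measuring.

We recommend depletion. These precursors have reduced α4β7 on acquiring IL17RB, but still carry IL18Rα, which fades only after ST2 appears. Deplete with CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119 antibodies. Then sort Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, accepting any amount of α4β7.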